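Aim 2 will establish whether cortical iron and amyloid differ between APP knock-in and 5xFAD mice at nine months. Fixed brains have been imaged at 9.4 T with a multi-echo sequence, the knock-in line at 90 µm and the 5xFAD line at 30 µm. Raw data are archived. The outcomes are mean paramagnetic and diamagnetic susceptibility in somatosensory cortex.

Lines will be compared only at 90 µm. Rather than attenuating both DECOMPOSE-QSM components, coarse sampling inflates the paramagnetic mean and depresses diamagnetic magnitude, which could falsely suggest extra iron in the knock-ins. We will crop 5xFAD k-space at constant field of view, then repeat unwrapping, background removal, per-echo inversion and decomposition with physically identical kernels. Map averaging will not be used, as it omits reconstruction effects. Because evidence is sparse and no general correction exists, we will also report both components at 30, 60 and 90 µm within the 5xFAD brains.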